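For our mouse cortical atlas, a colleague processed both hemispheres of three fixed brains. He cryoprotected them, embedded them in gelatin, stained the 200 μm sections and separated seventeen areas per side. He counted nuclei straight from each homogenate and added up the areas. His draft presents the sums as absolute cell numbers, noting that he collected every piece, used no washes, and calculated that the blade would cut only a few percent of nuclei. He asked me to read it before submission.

The totals are probably about 25-30% too low. This kind of preparation can lose that much despite his precautions. His blade calculation covers just one source of loss, whereas trimming and transferring so many fragments probably add others that nobody can see.

Because he sectioned both sides, he has no intact control. For this workflow, I recommend multiplying each count by about 1.4 and labeling the results as estimates using a borrowed factor, with the raw counts beside them. The factor rests on little evidence, so he should allow at least 1.25-1.6. Each area's percentage of the total will stay the same.

It would be better still to calibrate on a few more mice. He should process one hemisphere as before and count the opposite cortex whole, keeping outer boundaries and white matter treatment identical. Dividing each intact total by its regional sum gives that animal's multiplier, which should be similar across mice. The draft should also state that scaling assumes symmetric hemispheres and equal proportional loss, and cannot restore selectively lost cells.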